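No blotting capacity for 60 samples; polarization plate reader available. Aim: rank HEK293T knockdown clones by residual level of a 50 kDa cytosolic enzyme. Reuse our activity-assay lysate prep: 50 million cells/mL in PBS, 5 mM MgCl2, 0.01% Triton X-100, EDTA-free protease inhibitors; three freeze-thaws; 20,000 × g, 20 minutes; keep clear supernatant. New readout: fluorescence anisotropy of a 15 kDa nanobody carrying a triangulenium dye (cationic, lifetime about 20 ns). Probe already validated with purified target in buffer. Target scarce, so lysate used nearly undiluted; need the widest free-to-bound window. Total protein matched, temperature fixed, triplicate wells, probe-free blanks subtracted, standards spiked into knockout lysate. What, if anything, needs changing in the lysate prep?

A wide window requires that unbound probe tumble freely in lysate and slow substantially only on binding the target. Validation in buffer establishes the binding, but not the behaviour of unbound probe in lysate.

The rotational correlation times should be roughly 6 ns for the nanobody and 26 ns for the 65 kDa complex. With a 20 ns lifetime, the Perrin equation gives about 23% and 57% of the limiting anisotropy, before allowing for local dye motion. The dye is thus well chosen, but attachment to anything much larger would give a signal at least as high as target binding.

At 50 million cells/mL, soluble protein should be around 5 to 10 mg/mL, which raises viscosity only modestly and is matched across wells. Triton at 0.01% is about 0.16 mM, just below its critical micelle concentration. Blanks correct for autofluorescence, and the spin removes large scattering debris.

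The clear supernatant is not simply a protein solution, however. At 10 to 20 pg of RNA per cell, the lysate starts with 0.5 to 1 mg/mL RNA, or roughly 1.5 to 3 mM nucleotide. Magnesium keeps ribosomes intact, and 20,000 × g for 20 minutes leaves most of them in suspension, along with any DNA fragments released by freezing. A planar, cationic triangulenium dye can associate with nucleic acids through both charge and stacking. The salt in PBS weakens the electrostatic part, but even a dissociation constant of 10 mM in nucleotide terms could leave a tenth to a fifth of the probe on slowly tumbling material.

The expected result is a raised baseline and a narrower window. Probe-free blanks cannot detect this, and standards in knockout lysate calibrate the compressed response without restoring it. Matching protein also does not match RNA between clones. Dilution would sacrifice scarce target, whereas digestion removes the large nucleic acids and should leave the enzyme in solution.

The prep should therefore gain a nuclease step between the last thaw and the spin, applied to all clones and the knockout matrix. Use Benzonase generously, since PBS partly inhibits it, together with RNase A, for about 30 minutes at room temperature. Before processing all 60 samples, confirm in treated knockout lysate that probe anisotropy approaches its buffer value and that spiked target gives the expected rise.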